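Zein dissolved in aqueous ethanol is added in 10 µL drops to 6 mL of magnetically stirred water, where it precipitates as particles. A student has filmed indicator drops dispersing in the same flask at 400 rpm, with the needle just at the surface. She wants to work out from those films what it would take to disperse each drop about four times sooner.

A recorded mixing time covers two processes: the drop enters the circulation, and the circulation distributes it. Writing t ∝ 1/N, for stirrer speed N, ignores entry and would send her to 1600 rpm.

Now include entry. A drop falling through height h has mgh = mv²/2, so v = √(2gh). From 3 cm it arrives at nearly 0.8 m/s. Its energy is only about 3 µJ, but that plausibly carries it below the surface, where a gently placed drop would linger. The mechanism is unconfirmed, but such a fall can cut the time five- to eightfold, against three- to fivefold for doubling N.

Penetration should help only if the flow below can spread the drop, and the gain can indeed disappear at low N. Hence t(h, N) cannot be split into independent height and speed factors, and it must be measured on a grid.

She should cross three clamped heights with three speeds, film at least four indicator additions at each, and time the 95% approach to uniform colour. Differences within replicate scatter remain unranked. Particle size, polydispersity and yield then settle the choice.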